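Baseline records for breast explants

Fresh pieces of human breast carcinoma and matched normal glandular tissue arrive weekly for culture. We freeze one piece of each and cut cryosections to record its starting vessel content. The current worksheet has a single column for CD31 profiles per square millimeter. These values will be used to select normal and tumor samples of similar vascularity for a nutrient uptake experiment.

1. Add CD36 alongside CD31 in its own channel. Tumor vessels generally display CD31 and lack CD36, but most capillaries in normal lobules may display only CD36. Samples matched on CD31 could therefore differ widely in vascularity. Von Willebrand factor does not close the gap.

2. Set cutoffs with no-primary controls and titrate CD31 on lobular capillaries, because large vessels are easier to detect.

3. Pick fields anatomically and score lobules, intervening stroma, and tumor separately, since their vessel populations differ.

4. Set aside fat cells, which also stain for CD36. Confirm the remaining CD36-only profiles through laminin sheaths, rows of single red cells, and junctions with CD31-positive vessels.

5. Match samples on vessels positive for either marker per unit area. Score each vessel and its pericytes as one object to prevent double counting.

6. Log CD36-only vessels divided by all vessels for both tissues. Experience varies among laboratories, and cryosections may behave differently from paraffin, so use this fraction to check whether the old worksheet actually missed vessels.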